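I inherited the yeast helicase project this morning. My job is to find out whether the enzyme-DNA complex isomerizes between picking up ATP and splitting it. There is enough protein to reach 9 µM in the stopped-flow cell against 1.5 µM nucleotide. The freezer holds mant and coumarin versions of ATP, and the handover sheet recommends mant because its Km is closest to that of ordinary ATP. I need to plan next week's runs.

Km doesn't tell me whether the product stays bound. If it leaves, its fading could wipe out a small isomerization rise, and I would wrongly report no step.

So I need both diphosphates first. I'll get kon from binding rates at several concentrations, koff from an ADP chase, and Kd from koff/kon. I want Kd far under 9 µM, since 1 µM would keep 90% bound.

An isomerization that limits cleavage will share its rate, so I'll also order ATPγS with the winning label. If it stays uncleaved and still gives the rise, isomerization probably comes first.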